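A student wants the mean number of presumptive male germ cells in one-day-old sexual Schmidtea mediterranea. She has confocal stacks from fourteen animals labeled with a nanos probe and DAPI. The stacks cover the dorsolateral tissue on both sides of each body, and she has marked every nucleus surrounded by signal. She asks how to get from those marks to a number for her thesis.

The natural first move is to add up the marks in each animal and average the totals. To see whether that works, consider what produces a mark.

Any cell transcribing nanos can be labeled, so the tally is N = G + S, where G counts germ cells and S counts other expressing cells. Equivalently, G = fN, where f is the share that also expresses piwi-1.

S becomes large in the hatchling's anteroventral region, beside the brain. There, some three fifths of nanos cells lack piwi-1 and are probably somatic, making N about 2.5 times G. A female count therefore needs both probes, and klf4l is no replacement because it labels little more than half of those germ cells.

These stacks are dorsolateral, however, where essentially every nanos cell expresses piwi-1. Thus S is about zero, f is about one, and G = N. She should count each marked nucleus once, sum the two sides, and report the mean and standard deviation across her fourteen animals. Her existing stain is sufficient.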